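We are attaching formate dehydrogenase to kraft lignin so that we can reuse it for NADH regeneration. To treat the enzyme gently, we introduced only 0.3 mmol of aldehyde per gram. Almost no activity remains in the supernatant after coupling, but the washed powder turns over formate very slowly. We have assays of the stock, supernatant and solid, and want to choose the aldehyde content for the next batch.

Suppose a fraction f of bound enzyme contacts bare lignin and retains relative activity a, while the remainder retains b. Then recovery = fa + (1 − f)b. Both populations leave solution, so binding yield cannot distinguish them. Removing aldehydes may improve b, but probably raises f. If hydrophobic contact makes a tiny, recovery can collapse.

Therefore start near 1.5 mmol/g, or apply a hydrophilic coating. Test for backbone adsorption by offering enzyme to borohydride-reduced lignin, which cannot couple through aldehydes. This model is inferred from limited evidence, so compare densities by activity per gram of washed solid.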